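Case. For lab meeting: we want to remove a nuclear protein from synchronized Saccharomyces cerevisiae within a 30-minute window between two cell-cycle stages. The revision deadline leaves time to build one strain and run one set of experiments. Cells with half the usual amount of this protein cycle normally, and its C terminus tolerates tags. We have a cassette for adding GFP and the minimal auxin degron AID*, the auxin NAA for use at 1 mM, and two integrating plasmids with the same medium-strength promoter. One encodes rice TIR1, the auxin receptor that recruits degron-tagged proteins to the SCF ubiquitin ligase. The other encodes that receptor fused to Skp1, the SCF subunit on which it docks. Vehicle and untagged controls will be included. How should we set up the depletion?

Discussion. The fusion is tempting, isn't it? We need speed, and a receptor that brings its own Skp1 ought to assemble more ligase. But that assumes finding Skp1 is the slow step in these cells, and nobody has measured that. Suppose auxin entry or target binding sets the pace instead. We would gain little, so let's ask what we could lose.

Skp1 also binds the cullin Cdc53, so the fusion could occupy scaffolds while its own F-box fills the site that other receptors need. I know from yeast biology that Cdc4 and Grr1 use those scaffolds to destroy Sic1 and G1 cyclins. Competition could therefore shift the very timing we are studying, even without auxin. A medium promoter may keep that mild, and an untagged control could reveal it, but we would have no time to rebuild.

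Could the fusion also eat away at our protein before induction? Possibly, although normal cycling at half the usual amount gives us some room, so I wouldn't decide on leakiness alone. That same fact means a merely partial depletion may tell us nothing. Damage from the tag worries me less, since the C terminus tolerates additions.

Now let me argue for the fusion. A plant F-box could dock poorly on yeast Skp1, leaving degradation too slow. Yet I know, as a property of this system, that plain rice TIR1 works well in budding yeast and often removes most of a nuclear target in roughly half an hour. The fusion might be faster, but it addresses an unproven bottleneck by altering core cell-cycle machinery. I am fairly confident that plain TIR1 is the better bet, and less sure that this particular protein will disappear in time.

So let's build the C-terminal GFP and AID* strain with unfused TIR1, and add 1 mM NAA right as the window opens, alongside the planned controls. Take samples from that same culture at 0, 10, 20 and 30 minutes for an immunoblot, because we can only interpret a normal transition if the protein fell well below half beforehand.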